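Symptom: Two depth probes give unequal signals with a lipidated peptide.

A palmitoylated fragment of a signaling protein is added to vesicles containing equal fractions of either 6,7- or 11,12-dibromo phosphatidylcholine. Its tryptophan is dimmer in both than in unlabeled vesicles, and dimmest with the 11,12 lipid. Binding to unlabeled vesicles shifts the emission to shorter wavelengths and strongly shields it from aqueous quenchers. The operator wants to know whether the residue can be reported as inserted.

Likely cause: The tryptophan is buried, and the unequal quenching reflects its depth.

What to rule out: A false deep assignment can arise when a lipid-anchored peptide is quenched by 16-doxyl-stearic acid but untouched by 5-doxyl-stearic acid. The mobile 16-doxyl group probably rises to the interface and quenches an exposed residue there. Such data yield no depth, and the location must come from acrylamide accessibility, spectra and a separate binding test.

This experiment uses bromines on phospholipid chains, so it contains no doxyl group to make that excursion. The shallow and deep labels also both quench, and the spectral shift and shielding independently support insertion.

Action: Continue with the normal analysis. Subtract the matching peptide-free blank from each reading. Calculate the fraction quenched as 1 − I/I₀, where I is the intensity in brominated vesicles and I₀ is that in unlabeled vesicles. Report the tryptophan as lying within the acyl chains, closer to the 11,12 position than to the 6,7 position. Treat this as an average location, since each label samples a range of depths.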